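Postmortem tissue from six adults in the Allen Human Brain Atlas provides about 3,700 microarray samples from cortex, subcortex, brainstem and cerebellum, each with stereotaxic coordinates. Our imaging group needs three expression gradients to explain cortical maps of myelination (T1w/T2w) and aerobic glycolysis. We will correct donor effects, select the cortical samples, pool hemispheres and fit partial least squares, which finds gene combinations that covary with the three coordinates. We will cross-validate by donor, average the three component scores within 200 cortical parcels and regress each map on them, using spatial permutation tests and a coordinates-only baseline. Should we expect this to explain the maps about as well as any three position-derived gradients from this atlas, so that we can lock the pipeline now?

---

The arrays measure transcript abundance in tissue blocks, and partial least squares weights those transcripts by their covariance with position. Myelination and glycolysis never enter that fit, so the components will explain them only insofar as position-related genes also track cortical specialisation.

Donor differences are addressed by correction and donor-wise validation. Spatial smoothness could inflate significance, but the permutation tests and coordinate baseline cover that. Only two donors have right hemisphere samples, yet cortical expression is nearly symmetric, so pooling loses little provided the lateral coordinate is mirrored. Signed left-right position would leave one axis with almost no signal.

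Restricting training to cortex is more consequential. With thousands of genes and three targets, the fit favours combinations that reproduce straight spatial axes across the cortex. The better it succeeds, the closer its scores come to the coordinates-only baseline. The target maps are not shaped like that. T1w/T2w is high in separate motor, somatosensory, auditory and visual territories, while aerobic glycolysis is high in prefrontal and medial parietal association areas. Three linear ramps cannot reproduce those scattered peaks, although the components may retain some of the pattern incidentally.

Training on the whole brain would give different weights. Position there distinguishes brainstem, cerebellum, subcortex and cortex, drawing on broad contrasts in developmental patterning, cell composition and myelin content. Those same genes vary among cortical areas, and their scores are under much less pressure to form ramps within cortex. They could therefore follow the sensory-to-association pattern better. Gross tissue differences might instead dominate, but cortical evaluation does not itself make cortical training optimal, and the planned checks never compare the two.

Locking the pipeline now would be premature. There is a real risk, somewhat more likely than not, that cortex-only gradients explain appreciably less than whole-brain gradients. Fit both versions, score the same 200 parcels, and choose by a prespecified comparison using held-out donors and spatially blocked parcels before fixing the analysis.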